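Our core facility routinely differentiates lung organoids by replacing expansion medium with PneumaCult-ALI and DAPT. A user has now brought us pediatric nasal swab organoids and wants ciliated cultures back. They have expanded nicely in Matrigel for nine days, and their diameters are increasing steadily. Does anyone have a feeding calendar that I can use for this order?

Add a lumen-opening stage, because nasal organoids, unlike lung ones, are usually solid, and solid organoids show few motile cilia.

Call tomorrow day 0. On days 0 and 2, give Advanced DMEM/F-12 whose only additives are 1% each of penicillin/streptomycin, HEPES and GlutaMAX. On day 4, verify increased hollowing and begin alternate-day feeds of complete PneumaCult-ALI with 10 µM DAPT. Look for abundant beating on days 10–14.

Reports from other labs are mixed, so run your standard calendar alongside and compare beating fractions before adopting this one.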